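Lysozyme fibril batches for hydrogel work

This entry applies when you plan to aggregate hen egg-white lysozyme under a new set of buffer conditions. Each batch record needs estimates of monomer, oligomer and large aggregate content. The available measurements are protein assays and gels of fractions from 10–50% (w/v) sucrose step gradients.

1. Set aside uncentrifuged material from one batch, as you need it for total protein and for comparison.
2. Spin the rest in buffer at 100,000g for 30 minutes and record the unpelleted proportion, s. This guards against overcounting fibrils. Oligomers of γ-synuclein I38/E110 (pH 7.5, low salt) stay up in this spin yet band with fibrils in sucrose, and lysozyme could share that behaviour.
3. At once, start gradients of the supernatant, the uncentrifuged material, fresh monomer and known fibrils, at 113,000g for 4 hours. The last two locate the zones.
4. Assay each fraction and total the protein to detect losses. Record the proportion of recovered supernatant protein running as monomer, m.
5. View any supernatant protein from the 50% step by negative-stain EM, because fibril fragments would be miscounted as oligomer. Should you see them, revalidate step 2, noting that extra time risks pelleting oligomers.
6. Enter monomer as s × m, oligomer as s × (1 − m) and large aggregate as 1 − s.
7. Measure pelleting for later batches too. Load them whole only if this supernatant left the 50% step vacant, and otherwise load their supernatants.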